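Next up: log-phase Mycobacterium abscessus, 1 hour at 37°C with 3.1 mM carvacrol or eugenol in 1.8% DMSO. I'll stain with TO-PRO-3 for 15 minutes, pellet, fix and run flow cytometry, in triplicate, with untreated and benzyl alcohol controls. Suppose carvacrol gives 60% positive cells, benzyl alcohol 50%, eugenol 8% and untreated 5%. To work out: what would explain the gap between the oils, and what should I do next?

DMSO can affect membranes, and your untreated sample doesn't control for it. However, eugenol carries the same 1.8% and gives only 8% positives against 5% untreated. The solvent alone therefore contributes about three points at most, far short of the 52-point gap. Residual dye entering during fixation is another possibility, but the low untreated and eugenol values show that this isn't staining cells wholesale either.

The chemistry fits a real difference. Both compounds are phenols, but carvacrol is more hydrophobic, with roughly tenfold greater partitioning into octanol, so more should accumulate in the lipid-rich envelope at equal concentration. Its hydroxyl is also free to interact with the membrane, whereas eugenol's hydrogen-bonds to the neighbouring methoxy group. The benzyl alcohol result supports the assay's ability to detect membrane disturbance.

The likeliest reading is that carvacrol permeabilizes M. abscessus much more effectively than eugenol at 3.1 mM over one hour. Eugenol may simply need a higher dose or longer exposure. Next, run concentration and time series for both, adding a DMSO-only tube and heat-killed cells to anchor the gates. Plate washed, unfixed aliquots for colony counts in parallel, since dye entry doesn't necessarily mean death, and add dye after compound washout to see whether the barrier reseals. ATP leakage would provide an independent check on membrane damage.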